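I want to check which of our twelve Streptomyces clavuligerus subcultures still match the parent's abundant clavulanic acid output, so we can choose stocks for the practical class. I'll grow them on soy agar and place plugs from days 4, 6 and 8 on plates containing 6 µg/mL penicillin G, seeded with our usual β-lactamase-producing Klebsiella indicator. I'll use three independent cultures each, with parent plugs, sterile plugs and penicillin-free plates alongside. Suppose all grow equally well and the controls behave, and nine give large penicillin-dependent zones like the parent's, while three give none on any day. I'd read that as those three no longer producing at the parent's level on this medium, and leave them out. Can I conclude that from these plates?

A zone requires clavulanic acid to be made, persist in the plug, diffuse into the assay agar and inhibit the indicator's β-lactamase, allowing penicillin to act. The question is whether a subculture producing at the parent's level could fail at a later step.

Production might be missed through poor growth or timing. However, growth is equal, and three independent cultures sampled on days 4, 6 and 8 make a bad plug or a missed peak implausible. A subculture that only starts producing after day 8 does not match the parent anyway.

Once secreted, clavulanic acid can spread into the surrounding agar or decompose. The parent faces those losses on the same medium and still gives large zones. A subculture might accelerate decomposition, for example by changing the pH, but it would have to erase an abundant output at every sampling, which would itself be a loss of usable yield.

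On the assay plate, inactive penicillin or an unresponsive indicator would also abolish the parent's zones, so neither explains the three negatives. Sterile plugs exclude an effect of the medium, and penicillin-free plates exclude direct killing by other products, such as cephamycin C, as the source of the large zones. Another β-lactamase inhibitor could contribute to a positive zone, but could not explain the absence of one around a plug rich in clavulanic acid.

Finally, a small amount could fall below the threshold for visible inhibition. That would undermine a claim of zero production, but the proposed claim is only that output is below the parent's on this medium.

The plates therefore support the conclusion. Leave out the three and choose the class stocks from the other nine.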